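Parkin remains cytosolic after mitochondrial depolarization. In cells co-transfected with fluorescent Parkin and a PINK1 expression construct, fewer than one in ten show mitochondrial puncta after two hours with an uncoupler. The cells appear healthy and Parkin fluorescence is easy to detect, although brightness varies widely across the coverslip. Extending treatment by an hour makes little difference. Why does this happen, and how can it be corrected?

Most likely the mitochondria are not fully depolarized, since even endogenous PINK1 usually recruits Parkin within two hours. Check these causes in order:

1. The uncoupler may be weak. Load cells with 20 nM TMRM and confirm that the signal collapses within minutes of treatment. If it persists, use fresh CCCP at 10 to 20 µM, or oligomycin plus antimycin A at 1 µM each.
2. Parkin may be poorly functional or too abundant. Use sequence-verified wild type tagged at the N terminus, since C-terminal tags impair its activity. Score dim to moderate cells against TOM20 staining, because bright cytosolic fluorescence hides puncta.
3. Functional PINK1 may be missing, especially in a knockout background. N-terminal tags disrupt its targeting, and Parkin-positive cells may express little of the second plasmid. Use full-length untagged or C-terminally tagged PINK1, and confirm co-expression by staining.

A pSer65-ubiquitin blot of treated and untreated cells separates these quickly. A strong induced smear points to Parkin or scoring, whereas no smear points to the drug or PINK1. If the result is unclear, test Parkin alone in HeLa cells with fresh uncoupler, where most moderate expressers should show recruitment in one to two hours.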